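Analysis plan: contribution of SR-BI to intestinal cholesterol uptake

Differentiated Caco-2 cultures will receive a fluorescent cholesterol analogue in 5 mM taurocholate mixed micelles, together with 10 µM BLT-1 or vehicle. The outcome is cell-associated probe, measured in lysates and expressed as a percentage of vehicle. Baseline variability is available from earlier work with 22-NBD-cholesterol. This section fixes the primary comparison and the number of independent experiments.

The primary tracer should be 21-methylpyrenyl-cholesterol, validated before sample size is fixed. We anticipate inhibition exceeding 60% with this tracer and essentially none with NBD, which could conceal the receptor's contribution at any sample size.

Validation will compare three-hour uptake of each probe (5 µM) from lipid mixtures containing 2 versus 5 mM taurocholate. The primary tracer must show strong carrier dependence. Both probes will then enter a BLT-1 pilot.

Replicates per group will start from n = 15.7 × (s/d)², where s is the responsive tracer's between-experiment standard deviation and d its mean reduction. This approximates 80% power at two-sided 5% significance, and small values will be corrected upward using the t distribution.

A pyrene-only decrease will support specificity. Decreases in both will prompt retesting without SR-BI. Unchanged NBD will not count against receptor involvement.

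Because the evidence is narrow and inconsistent across laboratories, our pilot will override these expectations. High-dose ezetimibe in Caco-2 cells and SR-BI deletion in mouse macrophages can lower NBD uptake, so its designation as passive will require carrier, ezetimibe and SR-BI or NPC1L1 knockdown tests.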